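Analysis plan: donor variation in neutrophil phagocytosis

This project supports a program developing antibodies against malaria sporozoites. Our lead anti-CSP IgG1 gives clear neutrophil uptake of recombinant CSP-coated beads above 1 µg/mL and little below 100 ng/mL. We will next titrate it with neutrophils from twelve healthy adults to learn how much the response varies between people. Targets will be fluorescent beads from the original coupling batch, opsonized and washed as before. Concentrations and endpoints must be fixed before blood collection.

Concentrations will follow the existing bead curve. That curve would be a poor guide if the targets were live sporozoites, because potent anti-CSP antibodies can drive parasite uptake at a few ng/mL, well below the point where bead activity disappears. Here, the targets are the same beads, handled in the same way, so the earlier range applies directly. A series centered on low ng/mL doses would leave most wells at background.

Each donor will be tested in duplicate at 30, 10, 3, 1, 0.3, 0.1 and 0.03 µg/mL, with no-antibody and isotype controls. Well volume, bead count, neutrophil count and incubation time will be held constant.

The response will be the percentage of bead-positive neutrophils after subtracting that donor's no-antibody value. The primary endpoint will be the area under the curve against log concentration, summarized across donors by its median and range. We will estimate an EC50 only where both plateaus are defined. All conclusions will be reported as applying to bead uptake.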